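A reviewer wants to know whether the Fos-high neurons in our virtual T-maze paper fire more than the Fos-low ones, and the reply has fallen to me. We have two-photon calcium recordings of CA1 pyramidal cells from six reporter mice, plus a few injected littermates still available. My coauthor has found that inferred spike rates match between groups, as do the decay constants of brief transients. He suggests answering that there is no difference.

What catches my eye is that the label defining our groups also predicts how much signal a spike gives. In slices, Fos-induced CA1 pyramidal cells have smaller transients than non-induced cells for an identical spike train. Their kinetics and intrinsic electrophysiology are alike, so my coauthor's decay constants cannot reassure us. Our common settings probably recover fewer Fos-high spikes, which makes matching rates a hint that those cells fire more or arrange their spikes differently.

This rests on limited slice work, with no known mechanism and no factor I could borrow. The littermates let us find our own, since they share our indicator and injection method.

First, I will make current-clamp recordings from induced and non-induced neighbours while imaging them. Second, I will trigger fixed numbers of action potentials, from singles up to bursts, and compare peak ΔF/F, its integral and its decay at each number. Third, I will divide the Fos-high integral per spike by the Fos-low integral per spike to get g.

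Fourth, if the responses are roughly proportional to spike count, I will calculate the firing ratio as (Fos-high integrated ΔF/F per second ÷ Fos-low integrated ΔF/F per second) ÷ g. The interval must include variation between animals in both measurements, and if g shifts with burst size I will quote a range. Fifth, I will degrade the calibration traces to maze noise levels and see what share of each group's spikes our pipeline retrieves, because thresholding may widen the gap.

The revision should also show transient rate, amplitude, duration and integral individually, as extra Fos-high signal during navigation can lie mainly in longer events. Only electrical recording in the maze could distinguish spike number from pattern.

If the deadline comes first, I will reply: "Inferred rates did not differ. However, spikes evoke smaller calcium transients in Fos-induced cells ex vivo, so these cells may actually fire at higher rates."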